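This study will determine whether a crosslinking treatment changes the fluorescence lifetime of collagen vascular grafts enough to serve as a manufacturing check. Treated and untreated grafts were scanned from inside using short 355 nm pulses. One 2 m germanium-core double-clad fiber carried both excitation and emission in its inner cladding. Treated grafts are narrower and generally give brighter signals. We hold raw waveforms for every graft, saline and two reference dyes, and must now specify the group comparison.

The brightness difference matters because excitation and emission share a germanium-doped fiber. Its own fluorescence passes the emission filters and makes up a larger fraction, f, of dim records. Whole-waveform lifetimes fall by roughly fΔt, where Δt is the fiber's round-trip time, about 20 ns here. A difference of five percentage points in f would therefore mimic a treatment effect of about 1 ns.

This background originates mainly at the launch end and arrives before the graft signal, so we will remove it by timing. We will identify the graft pulse against saline, gate from the preceding valley through five to seven lifetimes, and remove the constant baseline. For signal I, we will compute τ = ΣtI(t)/ΣI(t) − t₀, calibrating the instrument delay t₀ per channel with one dye and verifying it with the other.

Since this separation has limited validation, we will require an unsaturated burst, a flat gated blank, and lifetimes independent of wall distance within each graft. Any remaining blank decay will be subtracted. Only then will we average by graft and estimate the treatment difference with its confidence interval.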